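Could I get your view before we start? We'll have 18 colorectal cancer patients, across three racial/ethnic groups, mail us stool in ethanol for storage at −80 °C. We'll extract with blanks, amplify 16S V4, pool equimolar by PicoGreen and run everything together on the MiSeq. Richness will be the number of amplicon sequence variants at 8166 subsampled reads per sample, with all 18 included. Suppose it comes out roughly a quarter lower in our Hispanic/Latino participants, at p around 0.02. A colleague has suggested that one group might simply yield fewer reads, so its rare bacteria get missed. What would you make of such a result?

My first thought is to follow your colleague's suggestion through the workflow. Deeper sequencing does find more rare variants, so comparing raw counts from unequal libraries could produce a gap like this. But you are pooling equimolar, using one run and then counting variants in exactly 8166 reads per person. A random 8166 from a large library is essentially equivalent to 8166 from a small one. And since all 18 stay in, the cutoff can't selectively remove anyone.

Could the original depth still leak through? Denoising usually precedes subsampling, and a rare variant is more easily recognised in a deep library. However, the variants affected are mostly so scarce that subsampling discards many of them anyway. To lose a quarter of the richness this way, I'd expect to need a large depth imbalance that tracks ethnicity. Stool generally gives ample template, and your pooling works against such an imbalance, so I find that unlikely. Your read totals by group will show whether one exists.

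I also wonder about the mailing, since bacteria growing in transit could crowd out rare variants. That would require substantial growth concentrated in one group's samples. Concentrated ethanol stops growth, and everyone uses the same method, so I wouldn't expect it to matter.

So I would take the result as a real difference among these patients: roughly a quarter fewer detectable variants at equal sequencing effort in your Hispanic/Latino participants. Lower read yield is not a persuasive explanation, and I'd go ahead as planned. I'd report it as observed richness at 8166 reads and treat its size as preliminary, given around six people per group. It wouldn't tell me whether diet, treatment history or something else underlies the association.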